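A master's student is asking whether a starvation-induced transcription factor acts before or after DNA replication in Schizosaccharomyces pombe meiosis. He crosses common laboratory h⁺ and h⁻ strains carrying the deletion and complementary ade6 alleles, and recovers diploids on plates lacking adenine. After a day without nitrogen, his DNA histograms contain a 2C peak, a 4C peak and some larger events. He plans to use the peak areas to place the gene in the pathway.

**1. How do these peaks arise?**

Each histogram pools whatever cells the culture contains. Diploids selected by ade6 complementation include some that express only one mating type, probably because mat1 still switches. Meiosis needs both types, so these cells should sit at 2C as though blocked. Mated and clumped cells add to the higher peaks. The areas therefore reflect the makeup of the culture as well as the gene's function.

**2. How should he prepare cultures that answer his question?**

The decisive change is to use prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch, with natMX linked to one allele and hphMX to the other. Both need his deletion, tagged with a third marker. He should also include map3 and mam1 promoter reporters in different colors to show P and M expression.

He mates the parents on malt extract agar and streaks them a day later onto yeast extract agar with both antibiotics. He picks colonies while fresh, since overgrown ones can enter meiosis. He inoculates minimal sporulation liquid, with nitrogen but without amino acids, at OD600 0.025 and grows it overnight to 0.3–0.5. After three washes in nitrogen-free medium, he resuspends in that medium at 0.5 and samples over time.

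**3. What must he check before placing the gene?**

Starved cells should express both reporters and lie mostly along the diagonal of a two-color plot. Colony color and bulk PCR cannot establish this. Wild type should sporulate within 24 hours without mating, although synchrony may be loose. He gates out clumps, expecting to keep roughly 70–95% of cells, and compares his mutant with mei3Δ, which arrests at 2C, and mei4Δ, which replicates without sporulating. Finally, he examines the samples under a microscope, because 4C cells need not be meiotic and events below 2C are probably spores.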